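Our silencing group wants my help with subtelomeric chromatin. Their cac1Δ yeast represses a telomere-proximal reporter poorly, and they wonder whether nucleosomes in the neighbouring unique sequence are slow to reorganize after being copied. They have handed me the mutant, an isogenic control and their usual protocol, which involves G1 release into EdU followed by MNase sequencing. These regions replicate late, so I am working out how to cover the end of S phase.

Reaching late S phase unstressed is the difficulty. In cac1Δ, an EdU dose acceptable to the control can engage the checkpoint and seriously hinder replication. Extending collection would just give me stressed chromatin. That warning is only qualitative, so a pilot should check cell-cycle progression and checkpoint status with and without analogue.

I'll mark both genotypes by mass instead. Cultures grown fully heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate will leave G1 in ordinary light medium. From each fixed sample, I'll band purified MNase fragments in CsCl, then sequence the replicated hybrid-density DNA alongside the still-heavy DNA.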